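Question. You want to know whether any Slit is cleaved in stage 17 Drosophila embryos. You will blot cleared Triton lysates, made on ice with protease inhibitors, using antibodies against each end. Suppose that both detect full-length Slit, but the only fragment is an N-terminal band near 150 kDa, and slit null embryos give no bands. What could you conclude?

Model answer. Antibody cross-reaction is the obvious worry, but the blank null lane disposes of it.

One product is missing from an extract whose insoluble part was discarded, and pieces that extract poorly can make processing look slight. Slit's C-terminal fragment may behave this way. Labs variously find it near 80 kDa unaided or near 40 kDa after collagenase, so anyone measuring the extent of cleavage must check its recovery.

That error needs a conclusion resting on an absent or weak band. This question asks only whether cutting occurs, and the 150 kDa fragment is positive evidence wherever its partner has gone. I would conclude that some Slit is cleaved, and report the blot without further extractions.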